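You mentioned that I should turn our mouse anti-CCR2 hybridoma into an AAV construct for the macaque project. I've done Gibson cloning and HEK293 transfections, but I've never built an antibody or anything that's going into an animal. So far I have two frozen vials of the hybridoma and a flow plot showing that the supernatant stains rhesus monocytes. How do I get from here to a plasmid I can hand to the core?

Start by getting the antibody's variable regions sequenced. Thaw one vial, freeze backups, confirm staining and isotype, and send a few million pelleted cells to a hybridoma sequencing service. Ask for all productive chains, since many hybridomas also carry an aberrant kappa transcript.

Next, order synthetic fragments joining the variable regions to rhesus constant regions, using IgG1 for depletion or an Fc-silenced version for blockade, with the LS substitutions to extend half-life. Keep the mouse variable regions unchanged, since a simple chimera can last months in macaques and grafting onto rhesus frameworks risks affinity. Encode both chains in one frame, each with a signal peptide, separated by a furin site and P2A. Ask the core for a backbone proven in macaques, ideally with three miR-142-3p target sites in the 3' UTR to reduce anti-drug antibodies. Stay under about 4.7 kb, including the inverted terminal repeats (ITRs).

Gibson works fine, but open the backbone by digestion, because ITRs amplify poorly. Grow clones in a recombination-deficient strain at 30°C, then check them by SmaI digest and whole-plasmid sequencing.

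Before ordering virus, transfect HEK293 cells and confirm IgG secretion, correct chain sizes on a reducing blot, and rhesus monocyte staining that matches the hybridoma. Test blocking or killing too, since staining proves neither. If binding fails, recheck the light chain first.

Finally, give the core an endotoxin-free prep and map, asking beforehand how much they need. Start the animal and biosafety approvals now, and screen the macaques for capsid-neutralizing antibodies. Plan a small pilot without immunosuppression, since durability is uncertain with a target as abundant as CCR2.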